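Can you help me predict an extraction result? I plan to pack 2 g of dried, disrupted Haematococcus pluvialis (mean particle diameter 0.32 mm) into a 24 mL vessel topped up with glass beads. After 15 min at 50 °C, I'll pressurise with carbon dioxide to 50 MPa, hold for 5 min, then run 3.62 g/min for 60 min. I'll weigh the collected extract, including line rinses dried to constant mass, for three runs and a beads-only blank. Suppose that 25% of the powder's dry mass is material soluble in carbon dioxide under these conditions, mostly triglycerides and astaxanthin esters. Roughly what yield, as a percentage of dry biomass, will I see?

The powder holds 0.50 g of soluble material, and the run delivers about 217 g of carbon dioxide. Complete extraction therefore needs an average loading of only 2.3 mg per gram of solvent. Triglyceride solubility at 50 MPa and 50 °C is roughly 10 to 20 mg/g, so there is several times the capacity required. Astaxanthin esters are less soluble, but they are the smaller component and are carried along with the oil.

The flow could be too fast for the solvent to load fully. With a rough void volume of 10 mL, residence time is about three minutes. However, the particles remain in contact with solvent for the entire hour, and faster flow keeps the concentration around them low. To reduce yield substantially, release from the particles would have to take an hour or longer. For a radius of 0.16 mm and a rough effective diffusivity of 10⁻¹¹ m²/s, the characteristic release time is only several minutes. Even tenfold slower diffusion would release about 85% within the run.

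Intact cyst walls could hold back much more oil, but this material has been disrupted, so the remaining intact cells should mainly cause a slow tail. Extract deposited on depressurisation is recovered by the line rinses.

The expected yield is roughly 23% of dry biomass, plausibly 21% to 25%, or about 0.46 g after blank correction. Most should arrive in the first half hour, with the total approaching the 25% ceiling.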